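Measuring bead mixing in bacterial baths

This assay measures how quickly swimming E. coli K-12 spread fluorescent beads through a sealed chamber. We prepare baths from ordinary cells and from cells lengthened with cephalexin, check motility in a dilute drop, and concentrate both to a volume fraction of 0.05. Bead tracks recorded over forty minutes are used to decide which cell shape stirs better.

1. Inspect both concentrated baths for clumps after forty minutes. Cephalexin elongation can strongly increase sticking through Antigen 43, which a dilute motility check can miss.
2. If that adhesin causes clumps, prepare both baths from a Δflu strain, which lacks it. Otherwise, bead transport confounds adhesion with shape.
3. Check that untreated mutant and parent produce similar flows, because the deletion should preserve ordinary stirring.
4. Verify that lengthened mutants swim normally and stay separate, since other adhesins may remain.
5. Only then compare bead diffusion, keeping volume fractions equal so that extra biomass cannot explain a difference.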